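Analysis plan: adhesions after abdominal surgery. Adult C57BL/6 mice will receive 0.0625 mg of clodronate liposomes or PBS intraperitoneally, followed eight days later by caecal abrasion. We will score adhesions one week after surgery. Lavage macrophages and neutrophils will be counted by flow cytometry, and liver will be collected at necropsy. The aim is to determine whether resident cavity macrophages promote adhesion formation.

We will attribute any difference to macrophage loss across several tissues unless returning purified cavity macrophages reverses it. This dose avoids overt neutrophilia, yet removes most Kupffer cells within a day and may partly deplete the omentum. Necropsy totals can miss this because TIM4-negative replacements refill the liver.

Both arms will therefore supply lavage, liver and omentum at 24 hours, surgery and necropsy. We will gate Kupffer cells as F4/80-high and CD11b-intermediate, then report their number and TIM4-positive fraction. Normal numbers with a reduced fraction will indicate replacement. Omental TIM4 will be compared within CD102 subsets.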